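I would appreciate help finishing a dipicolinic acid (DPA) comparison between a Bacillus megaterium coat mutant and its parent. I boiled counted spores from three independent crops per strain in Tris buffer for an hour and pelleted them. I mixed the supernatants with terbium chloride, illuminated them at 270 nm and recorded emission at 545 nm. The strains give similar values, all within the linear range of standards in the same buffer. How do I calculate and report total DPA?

You can use your standard curve and report the comparison as it stands. Matching boiled extracts can mislead when the measurement is absorbance at 270 nm, because proteins and nucleotides can supply a high reading in a strain with hardly any DPA. You used that wavelength only for excitation. The emission you recorded comes from terbium bound to DPA, and those absorbing contaminants would not imitate a normal signal.

1. Subtract the reagent blank from samples and standards, and fit a line to the standards.
2. Convert each sample to a concentration in the original extract, correcting for any dilution that the standards did not share.
3. Calculate total DPA per spore as concentration × extract volume / number of spores extracted.
4. Average technical replicates within each crop, then show the three crop values per strain with their mean and spread.

State that total DPA measured by terbium fluorescence was similar in the two strains. Include the mutant-to-parent ratio and its confidence interval so that readers can see how large a difference remains possible.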